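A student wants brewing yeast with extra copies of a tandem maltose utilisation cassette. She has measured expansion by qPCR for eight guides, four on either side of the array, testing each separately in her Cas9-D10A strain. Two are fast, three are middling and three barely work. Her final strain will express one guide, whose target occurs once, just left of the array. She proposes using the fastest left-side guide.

**Question 1. When can choosing the strongest guides backfire?**

It can backfire when both flanks of one array are nicked. Two strong nicks may be less than additive or fail, so one pairs a strong nick with a moderate or weak one.

**Question 2. Does that concern apply to her strain?**

It does not. One guide with one target nicks only one flank, leaving no pair to balance.

**Question 3. What should she do?**

She should use the fastest left-side guide as proposed, because her solo measurements already describe that nick at its actual position.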